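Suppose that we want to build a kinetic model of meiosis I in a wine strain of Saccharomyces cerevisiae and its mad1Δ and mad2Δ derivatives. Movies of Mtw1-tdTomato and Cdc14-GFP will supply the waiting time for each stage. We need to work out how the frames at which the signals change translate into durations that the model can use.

Each cell yields three times: R for kinetochore reclustering at prophase exit, S for splitting and C for Cdc14 release. The total is

C − R = (S − R) + (C − S).

A sum can fall while one term rises, so the total cannot reveal a delay in S − R. Moreover, C − S can represent metaphase I only if release follows splitting.

Both problems arise in SK1 meiosis I. In mad1Δ and mad2Δ, S − R grows, the total shrinks, and C − S is often negative. Wild type and mad3Δ keep the expected order. Since the effect is unproven in wine strains, start by estimating S − R separately and plotting C − S for individual cells, with mad3Δ controlling for checkpoint loss.

A negative duration calls for another endpoint. Let L be the time of bulk Rec8-GFP loss in a sister strain, so that metaphase I is L − S. This endpoint holds in SK1 mad2Δ but awaits validation in mad1Δ. Confirm for each genotype that L follows S and matches poleward separation, then give the model S − R and L − S.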